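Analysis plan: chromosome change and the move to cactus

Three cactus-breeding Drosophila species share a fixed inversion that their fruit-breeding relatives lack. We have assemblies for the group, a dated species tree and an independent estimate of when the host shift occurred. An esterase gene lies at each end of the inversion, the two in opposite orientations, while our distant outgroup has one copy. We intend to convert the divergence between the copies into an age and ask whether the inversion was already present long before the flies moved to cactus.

The comparison with the host shift will rest on the inversion's species distribution, because the esterase copies may be older than the inversion. Repair of staggered breaks creates inverted copies at the moment of inversion, but a break between existing tandem duplicates leaves the same layout. The outgroup cannot decide this, since a tandem pair could have formed after it diverged. Such breaks are also too common to dismiss because one event seems simpler than two.

1. We will map carriers onto the dated tree. Their common ancestor and their split from the nearest noncarriers bracket the inversion.
2. We will align both breakpoints with each other and with the uninverted arrangement, including noncoding DNA. Shared intergenic sequence and gene fragments support staggered breaks. Two complete genes suggest earlier duplication.
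3. We will build an esterase tree including neighboring family members and outgroup genes. Adjacent copies in a close fruit-breeding relative would be strong evidence that duplication came first.
4. We will date the duplication as T = K/(2r). K is corrected divergence per site, using synonymous sites for intact genes and noncoding sites for duplicated segments. The per-lineage neutral rate r is about 0.011 per site per million years.
5. We will adopt T for the inversion only if it fits the bracket, allowing for uncertainty, and the structure indicates staggered breaks. If T is clearly older, we will plot the duplication separately and compare the bracket with the host shift.
6. If neither the bracket nor the structure can be resolved, T will be reported as an approximate maximum, which cannot show that the inversion came first.

If the host shift falls within the bracket and T cannot be adopted, their order remains unresolved. Ancestral polymorphism could make the inversion older than its bracket, and gene conversion after inversion would invalidate the maximum. Flanking transposons will be excluded from dating. Evidence on the size of the overestimate is too thin to support a correction factor.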